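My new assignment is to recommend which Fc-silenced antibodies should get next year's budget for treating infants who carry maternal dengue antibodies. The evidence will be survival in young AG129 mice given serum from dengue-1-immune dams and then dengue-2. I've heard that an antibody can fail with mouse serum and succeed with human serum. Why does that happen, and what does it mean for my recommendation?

I can't give a settled reason. It does happen in interferon-receptor-deficient mice with dengue-2, for some antibodies and at least one human serum. Perhaps the two species make different enhancing antibodies. Or perhaps that dose of human serum is simply a milder test, given that a weak neutralizer also beats it.

Either way, a budget based on our dam serum alone could cut off a useful antibody. Maternal sera are different samples, so I need to check them directly.

I'll request three human dengue-1-immune sera and titrate them beside ours on K562 cells. Each candidate goes in at 1,000 ng/mL, at peak enhancement and a threefold step each way, next to a strong antibody and a nonbinder. Getting below roughly half of serum-only infection anywhere the nonbinder doesn't will keep it in contention. I'll weigh that suppression together with neutralization when assigning mouse experiments.

I don't know which serum best represents an infant. I'll therefore recommend funding antibodies that protect mice with both dam and human serum, with a small allowance to maintain those that manage only one.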